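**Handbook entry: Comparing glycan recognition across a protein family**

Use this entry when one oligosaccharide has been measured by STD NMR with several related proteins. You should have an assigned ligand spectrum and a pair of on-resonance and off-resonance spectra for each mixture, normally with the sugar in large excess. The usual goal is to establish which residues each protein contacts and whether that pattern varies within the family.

1. Record the glycan alone at matching buffer, field and temperature, so that existing broad lines are not mistaken for binding.
2. Check all assigned widths and heights against each mixture's unfiltered off-resonance spectrum. Exchange broadening can erase a key residue's STD, even at 50-fold excess.
3. Where a protein severely broadens selected protons, omit its percentage map, which would exaggerate the survivors. Report broadened protons as probably involved, alongside those showing STD.
4. Otherwise, calculate (I_off − I_on)/I_off and normalize to the strongest proton, since the signals remain measurable.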